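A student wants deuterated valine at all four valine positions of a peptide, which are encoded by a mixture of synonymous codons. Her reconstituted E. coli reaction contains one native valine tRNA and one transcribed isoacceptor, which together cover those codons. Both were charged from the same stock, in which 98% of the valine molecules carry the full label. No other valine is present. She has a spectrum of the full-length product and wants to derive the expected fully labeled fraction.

Native tRNAs can invade a weaker transcript's codons, which matters when the two deliver different residues. Here they carry the same valine, so the ordinary calculation holds.

Let the native tRNA win a fraction s of decoding events at any position. The chance of a fully labeled residue there is 0.98s + 0.98(1 − s) = 0.98. Because s cancels, the winner is irrelevant. Four independent positions give 0.98⁴, or about 92%.

She can keep her tRNAs and ribosomes, and compare this prediction with her spectrum after routine natural isotope correction.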